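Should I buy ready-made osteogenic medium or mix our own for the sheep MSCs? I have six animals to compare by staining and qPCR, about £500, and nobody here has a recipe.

Mix your own. The supplements are cheap, commercial media are mostly optimized for human cells, and a few bottles could swallow the money you need for qPCR. Expect roughly £150 to £200 for the three supplements and alizarin, depending on supplier.

Use low-glucose DMEM or alpha-MEM with 10% FBS, your usual antibiotics, 100 nM dexamethasone, 50 µg/mL ascorbate-2-phosphate and 10 mM beta-glycerophosphate. Make 1 M glycerophosphate and 50 mg/mL ascorbate-2-phosphate in water and filter sterilize them. Dissolve dexamethasone at 1 mM in ethanol and dilute it to 100 µM. Freeze aliquots at minus 20°C, then add 1 mL, 100 µL and 100 µL respectively per 100 mL of medium, made up weekly.

Seed at about 20,000 cells/cm², induce near confluence and feed two or three times a week. Use one serum lot and the same early passage for all six animals, with triplicate induced and uninduced wells for each. Collagen coating and gentle feeding help stop dense layers peeling. At day 21, fix and stain with 2% alizarin red at pH 4.1 to 4.3.

Sheep MSCs vary between animals and can mineralize poorly with glycerophosphate, so pilot two animals first. Compare the recipe above with one replacing glycerophosphate with about 2 to 3 mM added sodium phosphate at pH 7.4, and include cell-free wells to catch precipitation. Keep spare wells to day 28. If both work, I'd favor sodium phosphate, since release from glycerophosphate depends on the cells' alkaline phosphatase, and free phosphate can itself shift your qPCR markers. That benefit is uncertain even in human MSCs and may not hold in sheep, so check it against your pilot before choosing one recipe for all six.

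For qPCR, harvest separate wells at days 7 and 14 if the budget stretches, or just day 14. RUNX2, ALPL and bone sialoprotein, with two stable reference genes, make a sensible panel, using primers checked against sheep sequences. Pooling replicate wells saves money, since the animal is your unit of comparison.

Ready-made medium is the better choice if you only need a one-off stain, or as a fallback if the pilot fails. In that case, ask for a sample and for evidence that it works on sheep cells.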